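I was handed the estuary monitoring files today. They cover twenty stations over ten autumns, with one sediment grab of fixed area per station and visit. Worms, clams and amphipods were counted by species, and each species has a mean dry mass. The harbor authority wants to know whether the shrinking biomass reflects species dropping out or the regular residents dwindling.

Two grabs taken together would have different species lists, so I need to know what no change looks like. Permuting animals between autumns at their observed totals won't tell me, because the fall in numbers survives the permutation.

I do have individual counts, so I can divide each grab. From N animals, I'll randomly pick a Poisson number with mean N/2 for A and leave the others as B, allowing neither to be empty. Partitioning these both ways into lost, gained and shared biomass gives my zero-year point.

Across autumns I must keep those halves, matching A to A and B to B, and express everything per half-grab. I'll model each component against elapsed years with random effects for station and both years, taking the median and central 95% of estimates from 1,000 subsets that never reuse a grab.

Patchy worm beds worry me, since halves could agree better than neighboring grabs would. I can't assume this carries over to sediment, so I'll ask whether any duplicate grabs exist for comparison.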